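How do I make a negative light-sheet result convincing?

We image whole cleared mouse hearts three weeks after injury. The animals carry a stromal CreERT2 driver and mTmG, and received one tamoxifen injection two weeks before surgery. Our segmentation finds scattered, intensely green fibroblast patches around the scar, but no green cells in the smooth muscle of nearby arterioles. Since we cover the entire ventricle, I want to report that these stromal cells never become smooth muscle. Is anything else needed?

Most people would first increase the exposure, lower the segmentation threshold, or rescan at higher resolution. Those steps recover faint cells, but no microscope can reveal the ancestry of a cell whose reporter never recombined.

One injection provides limited Cre activity. Under those conditions, Rosa26 reporters can differ by more than an order of magnitude in the number of cells they mark. Your intense patches show that mTmG is well expressed once switched. If only a few stromal founders make smooth muscle, it could have missed them all, even across a whole ventricle. The most useful addition is therefore another reporter.

1. Breed driver heterozygotes to R26R-EYFP/mTmG animals. Give driver-positive littermates with either allele the same dose, surgery, and chase.
2. Dissociate some hearts and determine the percentage of live cells that are EYFP-positive or GFP-positive. Take the ratio within each of several litters, expecting considerable scatter.
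3. If possible, confirm it in mice carrying both alleles, where exposure is identical. You will need spectral cytometry or dedicated filters to separate YFP from GFP.
4. Stain the other hearts with anti-GFP so that dim EYFP is visible. Use single-reporter animals, since the antibody binds both proteins.
5. For each reporter, divide labeled MYH11-positive cells by all labeled cells. Inspect candidate clusters in thick confocal sections to distinguish smooth muscle from adjacent fibroblasts.
6. Confirm any hits with another marker, check that the driver was not already expressed in smooth muscle at induction, and examine injured mice given no tamoxifen.

EYFP recombines far more readily than mTmG with Wnt2-CreERT2 in embryonic lung tracing, but that is a narrow basis for predicting your line. Let step 2 decide which to trust.

If you must submit now, say that smooth muscle labeling was not observed and that incomplete recombination leaves a contribution possible. A negative with an efficient reporter would be stronger, although it still would not justify "never."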